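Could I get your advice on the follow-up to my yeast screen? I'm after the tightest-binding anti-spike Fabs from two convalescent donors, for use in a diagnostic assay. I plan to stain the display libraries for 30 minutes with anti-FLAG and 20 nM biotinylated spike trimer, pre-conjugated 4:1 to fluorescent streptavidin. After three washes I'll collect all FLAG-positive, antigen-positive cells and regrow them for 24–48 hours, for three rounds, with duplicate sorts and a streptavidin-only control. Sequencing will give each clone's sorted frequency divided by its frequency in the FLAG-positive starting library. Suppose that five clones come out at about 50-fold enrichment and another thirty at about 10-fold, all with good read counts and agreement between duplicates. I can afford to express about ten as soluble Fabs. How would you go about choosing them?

I'd rank all 35 by a direct binding measurement on yeast before choosing, because the five at 50-fold needn't be the tightest.

Think about what gets a cell through that sort. Several spike trimers on one streptavidin can engage many Fabs at once, so even a modest binder survives three washes. At 20 nM, weak and very tight binders can both stain well, and you're collecting every positive cell, so tighter binding earns little extra. What separates 50-fold from 10-fold, then? It could easily be the fraction of cells displaying properly, or growth rate. A roughly 1.7-fold advantage per round gives fivefold over three rounds, and duplicates would reproduce it.

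So I'd recover the clones and titrate monomeric antigen, such as RBD or S1, normalising to FLAG and adding streptavidin only after washing. A chase with unlabelled antigen would rank off-rates. Clones that bind only trimer can be compared provisionally by chasing unconjugated trimer. Then express the best ten, favouring different lineages and epitopes, and confirm their affinities by BLI or SPR.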